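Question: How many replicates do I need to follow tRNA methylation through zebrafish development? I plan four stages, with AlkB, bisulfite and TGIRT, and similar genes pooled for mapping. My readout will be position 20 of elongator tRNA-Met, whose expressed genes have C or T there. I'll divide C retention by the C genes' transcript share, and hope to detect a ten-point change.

Best answer: Your readout pools different molecules and assumes that only one kind gives signal. If another kind is consistently misread as positive, replicates simply reproduce the error.

Here the U20 transcripts may do more than dilute. A modified uridine at 20, probably acp3U, survives AlkB and is often read as C after TGIRT. Your division would enlarge that false retention, and a developmental shift in gene usage could pass for changing methylation.

Before choosing a replicate number, run a pilot with untreated, AlkB-only and AlkB-plus-bisulfite aliquots. Assign reads to genes by differences outside position 20. In the AlkB-only library, measure how often U20 transcripts read as C. Size the experiment around this site only if retention persists in the independently assigned C20 reads, or clearly exceeds the uridine contribution. Otherwise, exclude it from your m5C calls.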